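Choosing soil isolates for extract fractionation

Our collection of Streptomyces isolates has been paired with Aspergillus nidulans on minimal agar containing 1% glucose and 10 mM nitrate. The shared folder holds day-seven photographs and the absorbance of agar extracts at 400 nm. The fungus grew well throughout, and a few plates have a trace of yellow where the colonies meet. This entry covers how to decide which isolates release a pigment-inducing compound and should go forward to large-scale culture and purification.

These readings arise when a bacterial product diffuses into fungal mycelium and switches on pigment synthesis. Even minimal agar supports mycelium so dense that the response barely shows, possibly because each cell receives too little inducer. Ranking the existing plates could discard good producers, so repeat the pairings first.

1. Pour agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, with no added carbon or nitrogen. This matters most, because it keeps the spreading fungus thin.
2. Cut two opposing 15 mm wells to confine the food. Try several separations, since the best is unknown.
3. Fill one with Aspergillus minimal agar containing 1% glucose, 10 mM nitrate and required supplements. Fill the other with M79 agar (per litre, 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl, pH 7.2).
4. Inoculate the first with 1 µL of fungal spores at 5 × 10⁶/mL and the second with 1 µL of bacterial spores at 5 × 10⁸/mL. Include fungus-only plates to detect colour caused by starvation.
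5. Incubate at 30°C for about seven days. Look for yellow on only the side facing the bacterium, before contact. If it is weak, reduce fungal density before rejecting the isolate.
6. Exclude hidden hyphal contact by enclosing the bacterium in dialysis tubing, or substituting 10 µL of sterile-filtered seven-day supernatant on a small plate. Expect paler colour.
7. Cut 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm with orsellinic and lecanoric acid by LC-MS, because colour is only a proxy.

Fractionate the isolates that pass these checks. Evidence for this layout is qualitative and limited to one pairing, so include Streptomyces rapamycinicus as a positive control.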